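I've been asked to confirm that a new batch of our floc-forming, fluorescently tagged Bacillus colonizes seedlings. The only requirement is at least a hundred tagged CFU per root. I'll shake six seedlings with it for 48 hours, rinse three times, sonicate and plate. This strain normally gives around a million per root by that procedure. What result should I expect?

Contaminants inflating the count are the obvious worry, but I'll score only fluorescent colonies.

I notice, though, that a cleanup comes before the count, and cleanups can take the target with them. Fibrous prefilters meant to stop large plankton also remove tiny bacteria, probably by catching them within the mesh. My rinses may well shear off most of a thick biofilm, which could sink this strain in a ranking.

To hurt me, that loss would have to push the count across my threshold. The usual million already includes rinsing losses, and is ten thousand times the requirement. Nor can losing cells create a false pass.

So I expect a sound batch to pass easily. I'll keep the three rinses, sonicate each root in 1 mL of saline, plate a dilution series, and record pass or fail against a hundred tagged CFU.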